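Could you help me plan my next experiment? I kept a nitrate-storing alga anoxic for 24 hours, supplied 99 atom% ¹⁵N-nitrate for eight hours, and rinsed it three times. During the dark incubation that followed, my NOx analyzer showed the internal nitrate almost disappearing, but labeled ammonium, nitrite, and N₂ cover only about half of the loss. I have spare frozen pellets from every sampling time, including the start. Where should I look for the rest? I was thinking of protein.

Numbers like yours arise when cells add fresh tracer to nitrate they already hold. Some diatoms need more than two days of anoxia to empty their reserves, and rinsing never reaches the inside. Your analyzer registers the loss of the whole mixture, but your product assays follow only its labeled part. A half-labeled store would produce your entire gap, so start with the freezer.

1. Take at least three time-zero pellets from each loading batch. Extract them by repeated freezing and thawing, and allow for nitrate carried in adhering water.

2. Measure total nitrate in part of each extract. In the remainder, remove existing nitrite, reduce nitrate to nitrite with cadmium, convert that to N₂ with sulfamic acid, and quantify ¹⁵N by isotope ratio mass spectrometry.

3. Work out f = ¹⁵N-nitrate / total nitrate for each batch. This number matters most. Evidence on typical values is thin, so do not borrow one.

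4. Divide each product's gain in excess ¹⁵N by f, and then by the fall in total stored nitrate. Count excess ²⁹N₂ once and excess ³⁰N₂ twice, and carry the error in f through. If f proves to be 0.55, a recovery of 50% becomes about 91%.

5. Confirm that the cells took up no outside nitrate during incubation. If you are unsure, use your later pellets to see whether f changed. Products should also appear in step with nitrate loss, and recovery should not lie significantly above 100%.

6. Add up the corrected yields. Pursue protein or leakage only if a shortfall remains beyond your uncertainty.

Should the pellets prove unusable, present your current yields as lower bounds, show how they change over plausible values of f, and treat unlabeled product as the first explanation to consider.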